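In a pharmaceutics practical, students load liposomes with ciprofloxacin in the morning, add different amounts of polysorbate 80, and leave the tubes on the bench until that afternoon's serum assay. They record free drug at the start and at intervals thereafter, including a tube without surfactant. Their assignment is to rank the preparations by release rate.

Polysorbate 80 is troublesome when these liposomes are frozen, since it can agglomerate them even in sucrose. Freezing also slows release by crystallizing the drug inside. These tubes, however, go directly from bench to assay on the day of loading, so neither effect applies and the standard comparison is sound.

Subtract each starting free percentage from the later readings, divide by the percentage initially encapsulated, and plot the resulting fraction against time. Rank the early slopes, allowing for replicate scatter. A steeper rise than the control indicates faster release.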